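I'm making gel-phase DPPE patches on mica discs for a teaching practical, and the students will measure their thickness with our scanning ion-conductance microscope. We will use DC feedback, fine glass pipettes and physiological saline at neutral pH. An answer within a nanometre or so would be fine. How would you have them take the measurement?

Have them hold the pipette at +100 mV relative to the bath. For DPPE on mica, that uncorrected height comes within about 1 nm. Height depends on bias because the surfaces differ in charge, and averaging both polarities would give around 9 nm for a 5 nm bilayer.

Beforehand, scan one edge at +100, −100 and +100 mV, pausing 2–5 minutes after each switch. A reversible change at the mica step indicates this artifact, while failure to return suggests drift or sample change. Then have the class report the +100 mV height alone.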